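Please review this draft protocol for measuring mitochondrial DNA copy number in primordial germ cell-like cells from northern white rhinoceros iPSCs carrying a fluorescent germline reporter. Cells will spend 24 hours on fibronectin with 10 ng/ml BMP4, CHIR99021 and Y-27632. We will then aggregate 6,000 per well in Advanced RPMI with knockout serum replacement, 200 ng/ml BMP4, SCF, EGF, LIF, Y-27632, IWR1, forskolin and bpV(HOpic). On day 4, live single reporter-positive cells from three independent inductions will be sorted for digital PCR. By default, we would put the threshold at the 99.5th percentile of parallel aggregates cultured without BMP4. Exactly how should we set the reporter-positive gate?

Your gate needs to deliver a pure population, because any other cells sorted will contribute their own mitochondrial copy number. Losing some true positives matters less, since digital PCR needs little material.

A 99.5th percentile threshold admits 0.5% of negative cells by construction. If 30% of cells are induced, that is about 1% of the sorted sample, but if only 1% are induced, it is about a third. You haven't given an efficiency, so the default cannot guarantee purity.

The control is also not necessarily negative. Aggregates without BMP4 have presumably still had the first 24 hours of BMP4 and CHIR99021, and may make their own BMP, so some cells could activate the reporter and push the threshold up unpredictably. Conversely, high BMP4 changes differentiation, and with it cell size and autofluorescence, so induced non-germ cells may be brighter than the control. That error matters particularly here, because mitochondrial flavins contribute to autofluorescence, and false positives could be rich in the very thing you are measuring. Dead cells and doublets are already handled by your live, single-cell gates.

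Reporter specificity is a further limit. You haven't named the gene, but BLIMP1 and SOX17, for example, are also expressed in endoderm, which no background threshold would exclude.

I would therefore replace the percentile rule. Plot reporter fluorescence against an empty neighboring channel and gate the distinct bright population lying off the autofluorescence diagonal, with the lower boundary just above the density minimum separating it from the negatives. Use reporter-free parental cells taken through the full induction to confirm that this gate is essentially empty, and apply the same rule to all three inductions before seeing any PCR results. Check a sorted aliquot for NANOS3 and TFAP2C enrichment and low FOXA2. If an induction gives only a shoulder with no separate population, don't use it, as the risk of measuring a mixture is too high.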